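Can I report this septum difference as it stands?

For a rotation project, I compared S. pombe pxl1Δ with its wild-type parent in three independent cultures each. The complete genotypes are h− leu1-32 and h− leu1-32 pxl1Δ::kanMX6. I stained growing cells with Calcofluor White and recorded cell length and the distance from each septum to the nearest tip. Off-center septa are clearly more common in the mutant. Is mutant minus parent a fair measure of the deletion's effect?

Off-center septa arise in pxl1Δ because the ring can slide before the primary septum, made by Bgs1, appears. Calcofluor then shows where the ring ended up.

The subtraction can mislead when strains carry GFP-Bgs1, since that fusion partly rescues the mutant and makes Pxl1's contribution look smaller. Your genotypes show native Bgs1 and no fluorescent fusions, so that concern does not apply. Go ahead with your two strains.

Convert each measurement to percent offset with 100 × (L/2 − d)/L, taking L as cell length and d as your distance to the tip. Show the distributions, then find the fraction above 10% in each culture. Report mutant minus parent with a confidence interval, treating cultures as the replicates. As a rough guide, expect a little under a third of mutant septa past that threshold and hardly any in the parent. If you also score septation, list cells with one septum and cells with several separately.

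You can present the result as the effect of deleting pxl1 on septum position under your growth conditions.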